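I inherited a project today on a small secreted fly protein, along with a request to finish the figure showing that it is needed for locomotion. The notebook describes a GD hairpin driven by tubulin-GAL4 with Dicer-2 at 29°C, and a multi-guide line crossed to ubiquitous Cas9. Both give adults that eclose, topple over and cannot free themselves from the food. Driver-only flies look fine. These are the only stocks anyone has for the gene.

The match is tempting, but almost any badly sick fly ends up in the food. Each reagent could be doing its own unrelated damage, and driver-only controls would miss that. For now, my legend will say that the reagents caused immobility and a requirement is unconfirmed.

I need nulls. I will cross the guides to nos-GAL4 with UAS-Cas9, screen a few dozen founders, and keep two independent, sequenced frameshifting deletions of essential coding sequence. I should check whether the gene lies inside another one. Then I will score trans-heterozygotes beside controls at 29°C, turning the vials over before eclosion so that I lose nobody.

If they topple too, I have a requirement and will try rescue. If they walk, I must not simply assume compensation. I will run the hairpin in null and wild-type backgrounds. Protected nulls would fit compensation, while nulls that become stuck would expose an artifact. That verdict covers only the hairpin, so the guides need their own test. Even walking nulls could have subtler defects.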